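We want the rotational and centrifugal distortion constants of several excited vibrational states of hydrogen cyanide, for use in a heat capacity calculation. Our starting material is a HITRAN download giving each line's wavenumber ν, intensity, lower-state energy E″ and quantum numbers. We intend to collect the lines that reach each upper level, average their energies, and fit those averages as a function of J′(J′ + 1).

A line's position fixes its upper energy, E′ = E″ + ν, whereas J′ is read from a branch letter: J″ − 1 for P, J″ for Q, J″ + 1 for R. A wrong letter therefore files a correct energy under another level, about 2BJ away for neighbours, where B is the rotational constant. This can affect a large fraction of lines, so count yours. Because lower state, wavenumber and intensity survive, use only those to pair each line with the database's parent list. Where labels disagree, choose the J′ whose trusted energy equals E′. Repair the branch and parity, then group and fit.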